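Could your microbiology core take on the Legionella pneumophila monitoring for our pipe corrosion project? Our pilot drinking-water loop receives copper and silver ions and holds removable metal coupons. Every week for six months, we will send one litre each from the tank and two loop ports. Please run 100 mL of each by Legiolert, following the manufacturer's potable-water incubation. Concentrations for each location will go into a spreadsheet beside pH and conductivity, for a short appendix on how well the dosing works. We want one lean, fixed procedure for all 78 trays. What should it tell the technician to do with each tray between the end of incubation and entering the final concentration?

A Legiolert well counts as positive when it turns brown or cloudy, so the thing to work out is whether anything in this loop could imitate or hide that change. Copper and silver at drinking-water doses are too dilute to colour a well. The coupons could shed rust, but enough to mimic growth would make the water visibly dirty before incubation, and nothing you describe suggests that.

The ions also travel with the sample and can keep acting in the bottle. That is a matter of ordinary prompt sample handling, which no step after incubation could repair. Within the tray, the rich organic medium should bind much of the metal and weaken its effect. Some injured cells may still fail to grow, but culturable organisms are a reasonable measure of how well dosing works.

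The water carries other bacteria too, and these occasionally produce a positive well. During incubation, any cell that tolerates the selective medium can multiply, clouding its well or turning the substrate brown. The finished well looks much the same whichever species did it. How large the error becomes therefore depends on how many such cells the sample held. If they live in the biofilm at one port, they could fill its trays week after week while the tank gives perfectly real positives. Your appendix would then show a stubborn hot spot, and more weeks of data would only make it more convincing.

Nothing you describe says whether that will happen, and the negative control cannot tell you. Only identifying what grew can, separately for each location and as the loop ages.

Have the technician count large and small positive wells, then sample several at random from every positive tray, under containment, for L. pneumophila-specific PCR. Keep the tray and treat its count as presumptive until the result arrives. Enter the table MPN per 100 mL if all sampled wells confirm. If any fail, record the tray as unquantifiable, since its count risks greatly overstating Legionella.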